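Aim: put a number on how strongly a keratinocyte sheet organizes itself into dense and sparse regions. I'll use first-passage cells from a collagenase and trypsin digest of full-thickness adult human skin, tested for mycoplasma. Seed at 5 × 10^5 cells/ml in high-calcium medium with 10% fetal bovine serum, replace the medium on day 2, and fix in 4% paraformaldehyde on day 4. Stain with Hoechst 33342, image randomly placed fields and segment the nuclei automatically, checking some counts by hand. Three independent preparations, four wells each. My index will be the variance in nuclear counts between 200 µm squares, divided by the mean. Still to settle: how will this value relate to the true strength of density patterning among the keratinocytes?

The digest is of full-thickness skin, so collagenase will release dermal fibroblasts along with the keratinocytes. A few stray cells would hardly matter, but fibroblasts thrive in 10% serum, while high calcium and serum push keratinocytes towards differentiation. By first passage, fibroblasts could be a large fraction, or even the majority. The two types tend to segregate into tightly packed epithelial islands and surrounding fibroblasts at a different nuclear density, and Hoechst counts them all.

The index will therefore probably overstate keratinocyte patterning, and could be high even if every island were internally uniform. I cannot apply a fixed correction, because the mixture will vary between preparations. Hand counts and replication will reproduce the same error.

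I should separate the epidermis with dispase, trypsinize it alone and expand the cells in keratinocyte-selective medium before seeding under the assay conditions. Pan-cytokeratin and vimentin staining will show whether the day 4 sheets are pure enough. Only in confluent, verified keratinocyte sheets will the index measure the patterning I am after.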